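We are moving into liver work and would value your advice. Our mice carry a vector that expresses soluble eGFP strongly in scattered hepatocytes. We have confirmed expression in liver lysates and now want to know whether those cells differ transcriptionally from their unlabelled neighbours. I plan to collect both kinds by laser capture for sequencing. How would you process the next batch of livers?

Pilot an unfixed, sucrose-preserved liver first. Flush with phosphate-buffered saline, perfuse with 20% sucrose, and refrigerate pieces overnight in 30% sucrose before freezing. Freezing alone usually weakens the eGFP signal, so positive cells could pass for negative ones, whereas fixation costs RNA yield and integrity.

In brain, sucrose keeps strongly labelled cells visible through ethanol and xylene, and RNA integrity can score above 8. Liver may behave differently, so examine completely dried sections and test RNA from the uncaptured remainder. Turn to fixative or rapid antibody staining only if the pilot fails.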